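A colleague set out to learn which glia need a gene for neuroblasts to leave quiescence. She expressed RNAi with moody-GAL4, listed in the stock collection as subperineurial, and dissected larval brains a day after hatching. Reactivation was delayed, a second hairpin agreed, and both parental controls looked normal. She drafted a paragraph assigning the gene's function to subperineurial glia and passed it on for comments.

The paragraph claims more than the crosses show. In brains this young, moody-GAL4 labels most subperineurial glia and also nearly half of neuropil glia, so the delay could originate in either or both. The second hairpin cannot distinguish them because it shares the driver.

She should cross the driver to a nuclear reporter, stain for Repo under her assay conditions, classify the brain's glia by position, and count the labeled fraction of each subtype. Until another driver or GAL80 separates the populations, she should attribute the requirement to moody-GAL4-expressing cells and name both groups.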